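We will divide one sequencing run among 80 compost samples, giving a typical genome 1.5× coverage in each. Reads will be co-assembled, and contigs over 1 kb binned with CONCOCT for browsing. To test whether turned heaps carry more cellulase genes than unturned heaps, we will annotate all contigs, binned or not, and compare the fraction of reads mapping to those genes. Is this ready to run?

Comments: A fixed supply of reads is being cut into many small portions. Methods that treat counts as smooth measurements can mistake noise for pattern near zero, so CONCOCT may misplace contigs here. Labs differ on whether this penalty appears, and a study of individual genomes should check it by simulation.

To harm your conclusion, however, bin assignments would have to enter the calculation. Your total runs over all contigs, so a cellulase gene counts equally in the right bin, the wrong bin or none. Proceed as drafted.

1. Sequence all 80 samples and co-assemble.
2. Annotate every contig, and bin as planned.
3. Map each sample's reads and calculate its cellulase fraction.
4. Compare treatments, with heaps as the replicates.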